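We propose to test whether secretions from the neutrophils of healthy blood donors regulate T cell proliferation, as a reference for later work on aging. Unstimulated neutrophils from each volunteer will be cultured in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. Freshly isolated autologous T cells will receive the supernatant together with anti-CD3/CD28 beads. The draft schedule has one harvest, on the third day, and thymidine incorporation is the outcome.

Conditioning time will be a factor in the analysis, because it determines the direction of regulation. Supernatant harvested within minutes or after one day raises proliferation in this assay, even with considerable arginase activity present at one day. Arginine depletion then makes it suppressive at two days and stops proliferation at three. A third-day harvest alone would show only the inhibition.

Each donor's neutrophils will be plated at 2.5 million/ml for harvests at 30 minutes and 24, 48 and 72 hours. Parallel wells will receive 1 mM nor-NOHA at plating, since blocking arginase uncovers the stimulation still present at 72 hours. Cell-free wells with and without inhibitor will provide the baselines. To confirm arginine loss as the cause of suppression, additional 72-hour wells will start with 1,000 µM arginine.

The boost has not been shown to persist in complete serum, so we will repeat the inhibited 72-hour condition and its cell-free control in that serum and compare raw counts before generalizing.

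We will use two-sided, within-donor comparisons and report a separate effect for each harvest time and inhibitor condition.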